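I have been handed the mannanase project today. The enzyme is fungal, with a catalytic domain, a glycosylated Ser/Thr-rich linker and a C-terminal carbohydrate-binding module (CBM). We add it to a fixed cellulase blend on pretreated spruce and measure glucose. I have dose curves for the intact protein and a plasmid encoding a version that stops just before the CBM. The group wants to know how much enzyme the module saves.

That plasmid leaves the linker dangling. A leftover glycosylated linker can make an enzyme worse on biomass than its bare catalytic domain, so I could overstate the saving severalfold. I need the bare domain too, with all three proteins made in one host.

Where should I cut? I will find the last catalytic helix in a model and stop a few residues beyond it, before the Ser/Thr stretch, because a tight cut may cost stability. Then I will measure melting temperatures and hydrolyze well below the lowest. Good activity on soluble mannan will not clear the linker of suspicion.

I will titrate each protein by moles over at least a hundredfold range on spruce and interpolate the dose D giving equal glucose at a fixed time, with uncertainties at several targets. D(bare)/D(intact) gives the net benefit of the CBM with its linker. If D(with linker)/D(bare) clearly exceeds one, I will show both and lead with the net benefit.

Findings differ between labs, so that second ratio is my check on whether this linker matters at all.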